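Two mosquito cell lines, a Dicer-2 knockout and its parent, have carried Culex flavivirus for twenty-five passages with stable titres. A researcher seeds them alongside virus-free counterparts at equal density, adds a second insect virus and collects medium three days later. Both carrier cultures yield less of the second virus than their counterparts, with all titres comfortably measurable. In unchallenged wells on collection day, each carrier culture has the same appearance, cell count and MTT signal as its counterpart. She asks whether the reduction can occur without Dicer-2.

**1. Is there a reason to distrust the usual comparison here?**

There is none in these data. Trouble arises when the first virus damages cells that lack RNA interference, particularly during acute infection. Failing cells then produce little challenge virus, which looks like exclusion even if the real mechanism is gone. Equal seeding cannot rule that out, because the damage may come later.

Here, however, both carrier cultures match their virus-free counterparts in appearance, number and metabolic signal on collection day. The resident virus is not harming either line, so she can read the titres in the ordinary way.

**2. How should she analyse the results?**

First, she pairs each carrier culture with the virus-free culture of the same genotype from the same run. Second, she calculates exclusion as log10(titre from the challenge-only culture / titre from the carrier culture). A value of one means a tenfold reduction. Third, she averages these values across independent runs and gives confidence intervals for each line and for their difference. No titres need special handling for the detection limit.

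Finally, she calculates 100 × carrier MTT signal / virus-free MTT signal within each genotype and presents it beside exclusion, so readers can see that the cells were healthy.

**3. What conclusion follows?**

Reproducible exclusion in the healthy knockout shows that the reduction can occur without Dicer-2 in these persistently infected cultures. She can state that directly, with no further control for damage. If exclusion is weaker than in the parent, Dicer-2 may still contribute to part of it.

Her claim should name the virus pair and the persistent state. Acute infections can produce far more virus and behave differently, so extending the claim to them would require a separate experiment with its own viability readings.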